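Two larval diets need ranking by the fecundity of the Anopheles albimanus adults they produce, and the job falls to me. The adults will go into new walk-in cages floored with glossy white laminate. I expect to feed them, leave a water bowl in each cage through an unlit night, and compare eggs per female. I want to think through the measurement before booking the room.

I am assuming that eggs in the bowl equal eggs laid. That often fails for laboratory Anopheles gambiae in large cages with reflective aluminium floors, where eggs land on the floor, presumably for want of light to concentrate laying at the dish. Albimanus on laminate could be another story, but a new cage deserves a look before I blame a diet for a thin count.

I'll start with two dark collections, mopping beforehand and examining the floors in the morning. Should they be practically clear, my plan stands.

If they aren't, I'll direct a dim beam at each bowl for the full night, initially just enough to make it visible. This is usable for gambiae, although even there I couldn't put a figure on the improvement. Lit and unlit nights will alternate, with bowls fixed and floors cleaned, and I'll count both places to get the percentage in the bowl. If there is floor laying and the beam lifts that percentage, both diet groups get it at every collection.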